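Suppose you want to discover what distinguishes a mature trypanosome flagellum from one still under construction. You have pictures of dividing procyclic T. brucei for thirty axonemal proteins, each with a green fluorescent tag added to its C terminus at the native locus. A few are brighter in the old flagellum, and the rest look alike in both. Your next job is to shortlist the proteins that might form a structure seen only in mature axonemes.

Pictures like these come from inserting a cassette just before the stop codon. That makes two changes at once. The protein gains a bulky attachment, and its message acquires a different 3′ untranslated region, or UTR. Remember that trypanosomes do much of their regulation through that region.

Either change might let a latecomer enter early. It still reaches the axoneme, so the picture looks convincing, but the difference between the flagella has gone. Discard all the evenly labelled proteins and you may discard the one you want. We have only qualitative evidence from a single complex, and the mechanism is untested, so we cannot say how many you would lose.

Before crossing off a candidate, then, tag its other end and keep its own 3′ UTR. Use a fast-maturing fluorophore such as mNeonGreen for both versions. Take background-corrected brightness per unit length, new over old, across a range of new flagellum lengths. If both versions give about one, move the candidate down your list. If only the N-terminal version prefers the old flagellum, keep it and test untagged cells with an antibody.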